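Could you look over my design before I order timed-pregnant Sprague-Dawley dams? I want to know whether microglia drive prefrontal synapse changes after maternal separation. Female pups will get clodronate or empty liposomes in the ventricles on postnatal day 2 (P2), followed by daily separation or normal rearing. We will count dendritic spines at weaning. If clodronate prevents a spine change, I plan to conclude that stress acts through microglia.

Add saline-injected and uninjected pups under both rearing conditions. Empty liposomes are active on P2: they lower the percentage of amoeboid microglia a day later, which isn't seen with P10 injection. Clodronate might therefore prevent a change that the liposomes or the procedure helped create, although a link to synapses is unproven.

Compare the separation effect across treatments. If it is clearly larger with empty liposomes than with saline, move to liposome-free depletion. Attribute the spine change to stress alone only if it also appears in uninjected pups.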